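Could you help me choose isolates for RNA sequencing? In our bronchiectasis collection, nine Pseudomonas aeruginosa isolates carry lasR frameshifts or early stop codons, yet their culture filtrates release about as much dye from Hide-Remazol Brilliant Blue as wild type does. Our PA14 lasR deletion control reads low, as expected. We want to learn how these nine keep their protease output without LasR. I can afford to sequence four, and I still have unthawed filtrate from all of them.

The natural first move is to pick the four highest blue readings, but that could spend your budget on ordinary protease-deficient mutants. In some clinical backgrounds, hide digestion stays high even though casein and elastin degradation have largely disappeared. Your PA14 control shows only that hide powder detects the loss in PA14. Establish which isolates really retain activity before choosing.

1. Have a colleague code the replicate filtrates. Thaw them once and dilute with medium to the same harvest OD600 equivalent.
2. Add sterile medium, filtrate heated at 95°C for 10 minutes, and matched parent and lasR mutant controls. Borrow clinical pairs if possible.
3. Measure casein clearing by loading 30 µL onto a 6 mm paper disk on skim milk agar. Incubate for 16 hours at 37°C and subtract 6 mm from the zone diameter.
4. Measure elastin degradation by combining 100 µL of filtrate, 10 mg of Elastin-Congo Red and 900 µL of 100 mM Tris with 1 mM CaCl₂ at pH 7.5. Shake at 37°C for a fixed time between 6 and 18 hours, centrifuge and read A495 against the blank.
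5. Convert both readings through a wild-type dilution series, since zone size is not proportional to enzyme concentration.
6. Place each cutoff in the gap between proficient and deficient controls, allowing for scatter. Repeat borderline or conflicting results, then decode.

Drop isolates that are low on both substrates from your shortlist, however strong their hide signal. Proteases outside LasR control might explain that signal, but this is untested.

Choose your four from those that reproducibly retain both activities, looking for metallic colony sheen and low 3-oxo-C12-homoserine lactone to support LasR deficiency. Such confirmed disagreements are worth pursuing because lasR regulons vary. List isolates retaining only one activity separately. If fewer than four qualify, put the spare money into biological replicates.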